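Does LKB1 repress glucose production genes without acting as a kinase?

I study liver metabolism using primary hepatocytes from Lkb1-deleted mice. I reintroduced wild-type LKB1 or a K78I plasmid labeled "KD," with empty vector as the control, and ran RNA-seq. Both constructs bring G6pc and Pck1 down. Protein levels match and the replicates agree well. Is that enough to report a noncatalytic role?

Repeat the experiment with D194A before making that claim. Despite its label, K78I is reported to keep roughly a tenth of wild-type activity. In cancer cells, it can bring back most of the expression program and responsiveness to anti-PD-1 while giving no restraint of tumor growth. D194A lacks the aspartate that binds magnesium, is inactive, and leaves transcription looking like the knockout. Your genes may simply need very little LKB1 activity, and matched protein and tight replicates cannot exclude that.

1. Run vector, wild type, K78I and D194A in the same hepatocyte preparations, keeping the three LKB1 proteins equally abundant.

2. Blot for phosphorylated SIK or AMPK, using vector as the baseline. Mix wild-type lysate into knockout lysate at, say, 20%, 10%, 5% and 2%. If the mixtures below 10% look like background, improve the assay before calling anything inactive.

3. For every gene that wild type clearly changes, take log expression and compute (mutant − vector)/(wild type − vector). Score glucose output separately if you measure it. This ratio describes rescue and cannot estimate catalysis, since repression may plateau early.

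4. Put the mutants side by side. Repression by K78I alone points to a small activity requirement. Repression by neither points to a larger one. Repression by both supports your noncatalytic role.

5. If D194A fails, verify that it localizes properly and still binds STRAD and MO25, because misfolding could destroy a scaffold too. You can also ask whether a constitutively active SIK represses the genes in knockout cells, which would favor catalysis.

The residual activity may differ with substrate and expression level, and tumor behavior need not carry over to liver, so rely on your own calibration. For now, you can report that a hypomorphic allele restores repression and that kinase dependence remains untested.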